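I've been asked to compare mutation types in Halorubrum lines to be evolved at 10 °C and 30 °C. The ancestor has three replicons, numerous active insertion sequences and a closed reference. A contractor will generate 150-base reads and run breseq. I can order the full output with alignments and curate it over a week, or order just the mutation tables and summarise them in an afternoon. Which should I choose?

The tables would be a program's interpretation of short fragments, in a genome where long, nearly identical pieces move around. Such an interpretation can leave out the piece that moved. The likely reason is that no fragment spans it, and those within it match places where it already lives.

What would remain in my tables is the short stretch of target that an element doubles as it inserts. If cold changed the rate of transposition, I could end up reporting an effect on small indels, with nothing on hand to reveal my mistake.

I know that breseq can list a Halobacterium insertion as nothing more than "(11 bp)1→2". I don't know whether the contractor's version will do so with Halorubrum, and finding out takes the reads. I'll order the full output.

Any duplication of target-site length will go down as a probable kilobase-scale insertion. The Halobacterium range of about 8–11 bp is only a hint here, so I'll also watch for sizes that recur at unrelated loci. For each, I'll see whether reads pass through both copies into unique DNA or break off into the ends of an element. Then I'll amplify examples of each size, with the ancestor in the next lane and extension set for several kilobases. True duplications should barely move the band, and insertions should enlarge it plainly. I'll compare temperatures after reassigning the calls.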